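A head-mounted wireless transmitter can make freezing impossible to score. Mice hindered by one move with difficulty and hold still with the nose down or head tilted, resting the device on the floor or against a wall. In these postures, freezing and resting look alike. The usual video inactivity threshold counts both as freezing, so you can finish a fear conditioning experiment with good neural recordings and no usable freezing scores from the same animals. Do not count on hand scoring to rescue the data, since an observer probably faces the same ambiguity.

This happens in adult male C57BL/6N mice wearing the W2100 wireless system, so choosing males for their strength is not sufficient protection. Freezing remains scorable in mice without the transmitter, including those with bilateral infusion cannulas. Whether the problem extends to other devices or animals is uncertain, so check any experiment that reads immobility as fear while the animal carries equipment on its head. Labored movement and a propped head are the warning signs.

The likely explanation is that the device is too burdensome to hold up, although unfamiliarity with it is also possible.

Check that freezing can be scored before you commit the cohort. Film three or four implanted, unconditioned mice from the side in the test chamber, for a full session with the transmitter and another without it, in counterbalanced order. Compare time spent immobile and time spent propping the head.

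If the device causes propping or adds immobility, the first thing to try is lighter hardware or support for the load, such as a counterbalanced tether. These are not established fixes, so repeat the check afterward.

A workable fallback is to measure freezing in a separate cohort that goes through the same protocol without the device. In the recorded mice, compare neural activity during the tones with baseline. This gives usable behavioral and neural results, but it does not establish that both cohorts learned equally. You also lose the ability to align activity to freezing bouts or to sort recorded mice into high and low freezers, which matters when an effect is confined to one of those groups.

If equipped mice hold their heads normally and are about as mobile as they are without the device, score freezing as usual. If the ambiguous postures persist, report no freezing scores from those mice and measure the behavior in a separate cohort.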